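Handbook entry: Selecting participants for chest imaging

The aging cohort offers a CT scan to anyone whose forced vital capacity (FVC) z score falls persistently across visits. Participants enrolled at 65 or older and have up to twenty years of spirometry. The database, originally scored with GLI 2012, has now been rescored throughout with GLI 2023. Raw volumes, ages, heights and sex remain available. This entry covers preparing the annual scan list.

GLI 2023 expects slower relative FVC decline than GLI 2012, by about a third in women and a quarter in men over ages 65 to 95. Its ancestry weights were constant across ages, leaving Europeans, who have the largest volumes, dominant among the oldest. The curve apparently absorbed that changing mix.

1. Calculate 100 × [P(age) − P(age + 1)] / P(age) for both references, where P is predicted FVC. Someone declining at the 2012 rate loses GLI 2023 z score, so rescoring every visit consistently can still mimic disease.
2. Plot both predictions by sex and height, because the older equations do not bound the refitted one. At average height it exceeds even the European prediction after about 78 in women and 91 in men, lowering percent predicted.
3. Rebuild the list with GLI 2012 Other, which keeps the earlier trajectory without requiring ancestry.
4. Give the physician both lists if they differ. GLI 2023 is recommended, but data in the very old are sparse, and neither curve is known to describe healthy aging better.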